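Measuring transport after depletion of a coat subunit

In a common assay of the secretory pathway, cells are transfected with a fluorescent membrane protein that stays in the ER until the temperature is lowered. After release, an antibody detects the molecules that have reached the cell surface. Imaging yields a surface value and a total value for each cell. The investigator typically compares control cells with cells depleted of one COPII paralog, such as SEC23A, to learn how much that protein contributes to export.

A partial loss of export capacity is most visible when demand is high. SEC23A depletion may cost modest expressers about 10% of their transport and high expressers about 30%, probably because SEC23B suffices for lighter loads. Since most cells express modestly, a single average understates the defect, and excluding bright cells weakens it further.

Cargo load should therefore be treated as a variable. Retain all healthy, cargo-positive cells, imaged below saturation, and divide surface by total fluorescence after background subtraction. Set low, medium and high expression classes from each replicate's control, taking the top fifth as a starting definition of high. Apply the same boundaries to depleted cells.

Within each class, percentage inhibition is 100 × (1 − R), where R is median depleted transport over median control transport. Report every class, designate high as the main comparison beforehand, and test log R against zero across independent replicates.

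The sizes quoted are only rough guides from narrow evidence, so verify that curves of transport against expression diverge. Stratification matters less for strong blocks, and endogenous cargo requires its own test.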